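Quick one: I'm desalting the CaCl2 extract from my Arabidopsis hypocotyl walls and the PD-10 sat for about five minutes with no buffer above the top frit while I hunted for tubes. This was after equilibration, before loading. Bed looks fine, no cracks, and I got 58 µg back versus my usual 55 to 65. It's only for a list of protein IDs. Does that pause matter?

No, that pause doesn't matter. The top frit of a PD-10 holds liquid in the bed by capillary action, so the flow stops by itself once the buffer has run in. Having no buffer above the frit is the normal state just before loading, and five minutes is far too short for the resin to dry. With an intact bed and 58 µg recovered, right in your usual range, you can carry on with the digest.

If you ever need a longer break, cap the outlet, leave a little buffer on top, and let it drain in just before you load.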